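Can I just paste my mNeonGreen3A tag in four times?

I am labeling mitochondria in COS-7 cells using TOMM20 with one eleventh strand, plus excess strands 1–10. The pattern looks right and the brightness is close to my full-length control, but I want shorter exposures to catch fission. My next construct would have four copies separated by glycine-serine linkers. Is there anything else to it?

Each strand produces light only after joining a large fragment. Repeated native mNeonGreen3A strands probably bind each other instead, so four copies scarcely outshine one, even with linkers.

Shorten every repeat to its first 13 residues, dropping an aspartate and two hydrophobic methionines. Keep your linkers. Make candidates with one or two aspartates appended to each repeat, with either phenylalanine or tyrosine at position 12. Compare these in four-copy form against the unedited array, normalized to a coexpressed reference. Single tags can mislead you, and the explanation comes from modeling, so choose by measured array brightness.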